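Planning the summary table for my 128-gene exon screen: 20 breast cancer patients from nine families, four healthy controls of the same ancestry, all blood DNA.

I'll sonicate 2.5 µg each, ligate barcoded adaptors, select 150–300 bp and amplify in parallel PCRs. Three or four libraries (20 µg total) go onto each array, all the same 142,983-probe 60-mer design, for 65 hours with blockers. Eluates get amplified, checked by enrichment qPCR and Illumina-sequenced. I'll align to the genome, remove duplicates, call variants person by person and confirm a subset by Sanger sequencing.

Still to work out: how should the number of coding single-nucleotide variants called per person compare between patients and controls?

The libraries are barcoded before capture, so three or four people share each hybridisation, and 24 people need six to eight arrays. Could uneven enrichment leave one group better covered and so give it more calls?

Most unevenness in capture comes from probe sequence, GC content and repeats. With one probe design, one DNA source and one protocol, largely the same exons will capture poorly in everyone. Overall depth will vary between libraries, but the count levels off once most bases have roughly 20 to 30 unique reads. A real gap would need one group to fall well below that across much of the target, and nothing in this workflow depends on disease status. A failed array would show up in the enrichment qPCR. Capture should therefore add some scatter without separating the groups.

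The count is set mainly by ordinary inherited variation. A person carries roughly 20,000 coding single-nucleotide variants, or about one per gene. For 128 genes, my rough expectation is 100 to 200 per person, depending on coding length and ancestry. Most will be common polymorphisms, with about half or slightly more being synonymous. Matched ancestry gives both groups the same background, and blood DNA won't show the tumours' somatic mutations.

A predisposing allele would add perhaps one or two variants to a patient's total, which is lost in a person-to-person spread of roughly 10 to 20. Relatives will resemble each other somewhat, and the mean of only four controls may land a little high or low by chance.

Patients and controls should have about the same number of coding variants per person, with overlapping ranges. I'll tabulate each person's depth and count, then give the group means and ranges. Any susceptibility signal will lie in which rare, damaging variants the affected relatives share.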